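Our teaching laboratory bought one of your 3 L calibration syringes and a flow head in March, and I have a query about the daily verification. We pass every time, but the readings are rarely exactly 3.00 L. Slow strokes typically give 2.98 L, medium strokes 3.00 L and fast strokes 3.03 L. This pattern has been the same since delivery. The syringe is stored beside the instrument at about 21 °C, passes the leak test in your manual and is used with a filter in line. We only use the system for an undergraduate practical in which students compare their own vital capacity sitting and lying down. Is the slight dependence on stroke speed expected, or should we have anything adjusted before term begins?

Yes, that slight dependence on stroke speed is expected, and nothing needs adjusting. Your readings run from about 0.7% low to 1% high, comfortably inside the ATS/ERS verification limit of ±3%, or 2.91 to 3.09 L. Flow heads are never perfectly linear, and a small pattern that has been stable since delivery is the sign of one working properly.

It won't trouble your practical either. Vital capacity in healthy people typically falls by around 5% on lying down, and because each student uses the same instrument for both postures, any small bias largely cancels. Ask for the same slow, complete breath each time, with a nose clip, and take the best of three. Having half the class start lying down stops the improvement that comes with practice from being mistaken for an effect of posture.

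Carry on verifying at all three speeds with the filter in line, and follow the manual's interval for syringe recertification. You would only need to contact us if the readings drifted steadily, or failed after you had zeroed the flow head and checked the connections.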